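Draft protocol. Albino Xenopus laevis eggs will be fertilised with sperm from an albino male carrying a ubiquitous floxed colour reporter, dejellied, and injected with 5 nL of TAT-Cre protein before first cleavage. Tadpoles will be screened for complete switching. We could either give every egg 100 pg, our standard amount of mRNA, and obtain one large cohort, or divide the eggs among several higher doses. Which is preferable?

Comments. Pigment hiding the fluorescence would be the usual concern, but these animals are albino.

The weak point is a dose inherited from a molecule that cells translate repeatedly. Protein supplied directly gets no such boost, and so may be needed in much greater mass. That probably explains why 100 pg of TAT-Cre switches nothing visibly in zebrafish. A frog egg is larger still, so I suspect that the single cohort would stay unconverted and the method be abandoned unfairly.

Divide the eggs. Zebrafish zygotes need about 1 ng, which makes around two thirds of carriers healthy and fully converted. They are mostly mosaic at 0.5 ng and clearly harmed at 10 ng. The frog optimum has to be measured.

1. Dilute the protein on ice to 0.1, 0.2, 0.4 and 1 µg/µL.
2. Inject 5 nL into the egg, giving 0.5, 1, 2 and 5 ng. Keep mock-injected and uninjected siblings.
3. Score health and complete loss of the original colour.
4. Choose the dose with the most healthy, fully switched carriers. If the top group is healthy but incompletely switched, double its dose and repeat.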